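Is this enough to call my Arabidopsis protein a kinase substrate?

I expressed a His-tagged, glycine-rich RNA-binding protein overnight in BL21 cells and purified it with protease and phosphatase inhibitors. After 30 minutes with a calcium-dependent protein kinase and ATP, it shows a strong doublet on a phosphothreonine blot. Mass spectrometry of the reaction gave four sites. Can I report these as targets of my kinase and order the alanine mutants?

Not yet, because you need a baseline from the same preparation. E. coli has its own kinases, and a plant protein with no kinase domain can emerge already phosphorylated on serine, threonine and tyrosine. Neither of your readouts tells you when the phosphate was added.

1. Most importantly, blot the untreated protein and analyse it by mass spectrometry, allowing phosphorylation on all three residues. Phosphopeptides or signal loss after phosphatase treatment indicate real phosphate. If there is no signal, ordinary controls suffice.

2. Examine each band of the doublet separately, since the faster one may be phosphorylated too.

3. Keep to one batch. Inhibitors may preserve bacterial phosphate, so preparations can differ.

4. If you dephosphorylate the protein, check the outcome. Lambda phosphatase may leave signal even at a higher dose, and alkaline phosphatases may do nothing visible. Resistance does not prove an antibody artefact. Remove or inhibit the phosphatase before adding kinase.

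5. Preferably, assay with gamma-labelled radioactive ATP, which reveals only new phosphate. Include reactions without substrate, without kinase and with inactive kinase.

6. If you stay with antibodies, use unsaturated exposures and calculate: increase = (phospho-signal / substrate amount) in the complete reaction − (phospho-signal / substrate amount) without kinase. The increase must be reproducible and require both ATP and active kinase.

7. Map treated and untreated samples together. Assign only new or increased sites to your kinase, then check that mutating them reduces new incorporation. Regions without peptide coverage remain unknown. Sites acquired in bacteria need not be used in Arabidopsis, even if prediction software favours them.

Evidence for this background is thin and does not establish how common it is or what fraction of molecules it affects. Your untreated sample will show whether it matters here.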